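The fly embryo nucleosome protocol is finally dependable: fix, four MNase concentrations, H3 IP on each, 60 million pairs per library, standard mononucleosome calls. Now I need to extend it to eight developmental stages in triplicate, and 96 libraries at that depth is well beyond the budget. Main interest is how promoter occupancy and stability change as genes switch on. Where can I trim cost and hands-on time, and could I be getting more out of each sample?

I'd keep the triplicates and cut the titration to two digests, one very light and one heavy, at least tenfold apart. That halves the job to 48 libraries while preserving the contrast that reports stability. Check first that those two points reproduce your four-point promoter rankings.

Then capture promoters from pooled, indexed libraries. A panel covering about 1 kb either side of a few thousand TSSs, plus constitutive and silent controls, should need roughly 5 million pairs per library. If the panel quote is too high, or you want enhancers too, stay genome-wide at about 30 million and analyse genes grouped by activation time. Downsampling will show what you lose.

For more information, keep fragments down to about 50 bp and sequence paired-end 50. Even light digestion cuts fragile nucleosomes internally, so mononucleosome or all-size profiles can make occupied promoters look empty. Profile the light digest's fragments under 140 bp, normalised to their own total, and look for promoter peaks that fade in the heavy digest. These fragments are scarce, so genome-wide, aim for over a million per stage, pooling consistent replicates. Keep the IP, since it distinguishes these from other bound proteins, and use about 1.8x beads to retain them.

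To save time, bank fixed embryos and process each replicate across all stages together, using magnetic beads and a multichannel. Match chromatin amounts and digestion extent, because nuclei per embryo change enormously. Add foreign spike-in chromatin if global changes matter, and save material for Pol II ChIP, which dates activation without interference from maternal RNA.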